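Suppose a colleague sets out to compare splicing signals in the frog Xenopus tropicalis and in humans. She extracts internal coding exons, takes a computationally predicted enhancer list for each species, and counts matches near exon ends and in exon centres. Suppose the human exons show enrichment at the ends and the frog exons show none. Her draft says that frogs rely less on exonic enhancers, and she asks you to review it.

The draft changes the species and the motif list together, so it cannot say which produced the difference. A predicted list can conflict with its own species' exon boundaries, and scanning with it might hide or reverse enrichment. The review should request a check that measures the boundaries without any motifs.

1. Trim internal exons to whole codons and divide each in half, so that no codon is counted twice.
2. Form 23 amino acid groups by separating the twofold and fourfold codon blocks of leucine, arginine and serine.
3. For each end, calculate Spearman's correlation between each group's proportional usage and distance across codons 2 to 34. A negative value means that the group is preferred near the boundary.
4. Count each group's codons in all frames of the listed hexamers. Repeat for random sets drawn at genomic codon frequencies, and score the group as (observed − expected) / standard deviation.
5. Count A and C separately in the motifs shared with humans and in the frog-only motifs. Exons contain roughly a quarter of each, so a C-rich, A-poor subset is easy to spot.
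6. Rank-correlate the 23 scores with the 23 trends. The human list gives around −0.5 against human trends.

The last step decides what follows. If the frog correlation is clearly negative, she keeps her list. If the frog has no boundary trends, the check is uninformative. If the correlation is positive or near zero, or she cannot run the check, she scans both species with a common set as well. The human list or the shared motifs are the first to try, provided frog trends are not unlike mammalian ones. She should retain the frog list too, since dropping it could conceal a real difference.

For every scan, she should calculate matches per hexamer window and compare flanks with cores. If the frog deficit appears under one list and disappears under the other, the revised draft should show both results and describe the question as unresolved.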